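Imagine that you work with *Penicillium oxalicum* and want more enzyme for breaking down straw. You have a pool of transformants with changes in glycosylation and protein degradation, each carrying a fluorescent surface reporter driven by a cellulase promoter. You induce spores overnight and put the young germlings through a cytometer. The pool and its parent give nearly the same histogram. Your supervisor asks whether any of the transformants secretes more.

You cannot tell yet. The processes you engineered probably become bottlenecks only when secretion is heavy, so you need to look days into induction. By then the fungus is a tangle that no nozzle will pass, and the answer is to turn it into protoplasts. You might expect the reporter to vanish with the wall, but in *Trichoderma* enough signal stays for sorting. Check that in your species against a reporter-free control.

First, follow secretion over time and find when it climbs steeply. Then adapt the *Trichoderma* recipe, treating the parent identically throughout. Grow fresh spores in minimal medium with 2% glucose for 24 hours at 28 °C. Transfer one-tenth volume into minimal medium with 2% microcrystalline cellulose and shake at 160 rpm. Start with 72 hours unless your time course says otherwise.

Next, digest the hyphae at 30 °C in osmotically stabilized buffer with 10 mg/mL lysing enzymes and 1 mg/mL cellulase until protoplasts are plentiful. Filter away hyphae and cellulose, keep the cells in about 1 M sorbitol, and use low pressure.

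Look for a bright tail beyond the parent. If it is missing, try a later harvest. Otherwise, sort the brightest singly into minimal medium with 2% glucose and 1 M sorbitol. Collect triple what you need, since perhaps a third will live. Regenerate for 96 hours at 28 °C with gentle shaking, then put 10 µL on potato dextrose agar to sporulate.

Finally, assay endoglucanase around day five of flask induction. Divide by mycelial protein, because leftover cellulose distorts dry weight. Compare with a marker-matched parent, since an auxotroph can underproduce and flatter your clones, and include random picks to measure enrichment. These checks matter because the evidence is narrow, the timing explanation is a hypothesis, and the location of the remaining fluorescence has not been established.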